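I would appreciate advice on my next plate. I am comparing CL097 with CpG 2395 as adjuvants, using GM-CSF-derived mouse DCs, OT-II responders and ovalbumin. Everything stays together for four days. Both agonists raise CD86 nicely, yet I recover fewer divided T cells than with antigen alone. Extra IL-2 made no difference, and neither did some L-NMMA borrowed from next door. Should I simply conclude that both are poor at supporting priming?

That conclusion would be premature. Agonist-treated GM-CSF DCs restrain T cells through prostaglandin E2 as well as nitric oxide. L-NMMA leaves the prostaglandin pathway running, and IL-2 cannot overcome the arrest.

Set up vehicle and both agonists, each with and without 25 μg/ml ovalbumin. From time zero, give parallel wells solvent, 10 μM indomethacin, 40 μM L-NMMA, or both inhibitors. Expect modest recovery with indomethacin and much more with the pair.

After four days, measure division, viable T cell numbers and the dead CD4 fraction. Check the medium for PGE2 by ELISA and nitrite by Griess assay, adjusting inhibitor doses if mediators persist and recovery is incomplete. Divide each response by its inhibitor-matched, antigen-only control.

Use the combined treatment to estimate stimulation, but keep the uninhibited results beside it. Whichever agonist suppresses less and induces less of both mediators could be the better adjuvant, even if it comes second after rescue. This association is tentative, so settle the choice by measuring expansion in mice about eleven days after immunisation. Day four can hide differences.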